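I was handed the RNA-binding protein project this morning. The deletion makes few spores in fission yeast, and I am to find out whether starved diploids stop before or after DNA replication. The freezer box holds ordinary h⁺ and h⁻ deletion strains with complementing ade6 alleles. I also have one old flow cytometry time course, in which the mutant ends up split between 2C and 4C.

I am tempted to call that a partial block, but could all those 2C cells enter meiosis in the first place? Selecting Ade⁺ leaves mat1 free to change. Cells expressing a single mating type should stall at 2C regardless of my gene, and cells that mate would pad the upper peaks. I don't know how common either is here, so repeating this cross won't settle anything.

I need new prototrophic parents, mat1-P H1Δ17 linked to natMX and mat1-M H1Δ17 linked to hphMX, so that neither can switch. Both get my deletion under a third marker. I'll mate them on malt extract, streak onto both drugs a day later, and grow fresh colonies for starvation, alongside matching wild type, mei3Δ for arrest, and mei4Δ for replication without spores.

Switching is only the inferred cause, so I want to see the uniformity myself. I'll include map3 and mam1 promoter reporters and check that starved cells express both. Once I have excluded clumps and looked for septa, a persistent 2C peak will be worth interpreting.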